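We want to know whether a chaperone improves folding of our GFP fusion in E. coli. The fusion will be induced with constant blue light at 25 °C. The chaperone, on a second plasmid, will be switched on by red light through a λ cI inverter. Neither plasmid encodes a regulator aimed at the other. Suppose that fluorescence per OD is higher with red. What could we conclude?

Best answer: Your switch changes an intermediate as well as the protein under test. When a gene is turned on by depleting its repressor, every consequence of losing the repressor arrives together with the product, and is easily credited to it.

Red light gives you more chaperone and less cI. A brighter culture could reflect better folding, or simply more fusion being made, so you could report a benefit from a chaperone that does nothing.

The second explanation is a real possibility, because a cI inverter can lower expression from a circuit it was not designed to control. This happens while its own output is off, by an unknown route. Getting a rise in spite of the extra protein load therefore doesn't strengthen your case.

Repeat the comparison with the same sensor driving the chaperone without the inverter. The light response will be reversed, so a real benefit should now appear without red. Maximal output may be about sevenfold lower, however, which makes a negative result ambiguous. I would therefore also keep the inverter and delete the chaperone gene. If red still raises fluorescence there, that part of the rise cannot be the chaperone's doing.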